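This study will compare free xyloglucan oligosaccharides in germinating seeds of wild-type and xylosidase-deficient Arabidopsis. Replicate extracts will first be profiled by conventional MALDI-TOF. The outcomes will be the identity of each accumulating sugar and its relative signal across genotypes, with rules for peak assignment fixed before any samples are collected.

Signal at m/z 1101 will not be credited to unmodified XXXG by default. Extracts of the germinating mutants contain oxidized XXXG, and conventional MALDI-TOF merges its sodium adduct with the parent sugar's potassium adduct.

Assignments will instead rest on high-resolution negative-ion LC-MS/MS, using 1061.341 for the parent and 1077.336 for the oxidized species. Acceptance of the latter will require a 941 fragment, formed by losing 136 Da instead of 120. Because ionization efficiencies may differ, we will integrate each species separately and compare it only with itself across genotypes.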